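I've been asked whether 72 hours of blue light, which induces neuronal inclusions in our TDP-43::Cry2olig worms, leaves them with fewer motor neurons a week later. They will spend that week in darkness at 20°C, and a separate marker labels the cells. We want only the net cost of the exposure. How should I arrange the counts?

There is a long gap here between inducing a state and measuring anything. A state that reverses slowly passes for permanent when watched briefly, so it can be gone by the time it is needed. These inclusions can show no recovery after photobleaching at six dark hours, yet dissolve around twelve. Labs differ on this, so I'd check their lifetime before ever claiming a week of continuous inclusions.

But my question makes no such claim. A neuron lost through the exposure counts whether its inclusions lasted hours or days. I'll do the ordinary endpoint count at one week, blinded, alongside dark-kept siblings and illuminated Cry2olig-only worms.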